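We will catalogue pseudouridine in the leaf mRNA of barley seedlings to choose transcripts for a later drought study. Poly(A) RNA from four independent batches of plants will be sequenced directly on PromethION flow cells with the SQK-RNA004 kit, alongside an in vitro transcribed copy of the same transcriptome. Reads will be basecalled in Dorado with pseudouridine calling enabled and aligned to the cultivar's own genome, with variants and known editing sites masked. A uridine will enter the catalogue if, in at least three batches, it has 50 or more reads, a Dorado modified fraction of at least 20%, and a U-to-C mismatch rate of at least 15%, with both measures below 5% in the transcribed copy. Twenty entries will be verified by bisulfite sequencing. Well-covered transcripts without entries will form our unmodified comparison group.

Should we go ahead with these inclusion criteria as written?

The criteria require two signals that come from the same reads but need not rise together. A pseudouridine can be called as U and flagged as modified, or it can disturb the current enough to be miscalled as C. In the usual calculation, reads called as C contribute nothing to the modified fraction at that uridine. Which outcome dominates depends on the surrounding sequence and the basecalling model, so a heavily modified site that Dorado reads correctly could fail the mismatch threshold.

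Several other concerns are already well handled. The cultivar's own genome and the masking largely exclude variants and known editing as sources of mismatches. The transcribed copy exposes errors caused by sequence alone, provided it has adequate coverage at the site. Requiring 50 reads in three independent batches makes sampling noise an unlikely source of entries. I would therefore expect most accepted sites to be real modifications.

These safeguards do nothing for real sites that are rejected. Demanding both signals risks a catalogue biased towards sequence contexts in which the basecaller makes a moderate number of errors. More seriously, transcripts carrying rejected sites would enter the unmodified comparison group, weakening or distorting the later drought comparison. Verifying twenty accepted entries could give excellent agreement while revealing none of this. I am confident that the bias is possible, although its size cannot be judged from the proposal.

I would not go ahead as written. Keep the coverage, replication and transcribed copy requirements, but admit a site on its Dorado fraction without requiring mismatches, and list sites supported only by mismatches as provisional. Two precautions should accompany this change. Restrict the comparison group to transcripts whose adequately covered uridines stay near the transcribed copy on both measures. Then spread the twenty bisulfite tests across sites supported by Dorado alone, by mismatches alone and by both, so that they test the revised rule.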